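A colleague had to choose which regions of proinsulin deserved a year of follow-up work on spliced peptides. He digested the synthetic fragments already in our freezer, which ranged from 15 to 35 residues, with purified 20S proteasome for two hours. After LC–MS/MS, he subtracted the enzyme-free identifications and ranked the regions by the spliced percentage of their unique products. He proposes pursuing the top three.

This ranking may mainly reward short fragments. Although longer substrates permit more pairings, their spliced share is usually lower. Around half of the products that keep a substrate end are spliced, compared with roughly 13% of internal products, and short fragments yield proportionally more of the former. Most of those ends do not exist in intact proinsulin.

He should separate out products containing a fragment's first or last residue in either splice partner, flag ambiguous assignments, and rank again by spliced internal products divided by all internal products. He may lose over two-thirds of his spliced identifications, so sparsely covered regions need longer substrates. The end mechanism is not proven, and plotting each class's spliced fraction against length will show whether a length trend remains.

His background subtraction is also insufficient. The proteasome can trim a deletion impurity into an apparently spliced peptide that never appears without enzyme. Before committing the year, he should search undigested stocks for faulty precursors, remove products sharing their junctions, and reproduce the leading candidates with independently synthesized substrate.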